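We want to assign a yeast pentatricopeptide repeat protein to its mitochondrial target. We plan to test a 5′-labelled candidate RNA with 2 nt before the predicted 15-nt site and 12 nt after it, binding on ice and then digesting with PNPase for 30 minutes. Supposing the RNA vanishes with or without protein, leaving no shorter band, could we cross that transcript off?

Best answer: Consider how much must happen for that band to appear. The protein has to bind, and then stay put when an enzyme already travelling along the RNA arrives. Whenever a signal demands something beyond the activity you care about, some real positives go unseen. A bacterial surface protein, for instance, can hold packed cells together yet fail a settling test, which also requires floating cells to meet and sink.

Here binding is the cohesion and stopping PNPase is the sinking. An empty lane could therefore make you discard the true target.

Specifically, a 3′ tail can allow PNPase to degrade right through a short occupied site, probably by displacing the protein. Just 8 nt seems sufficient with one yeast protein of this family. Other labs' experience is mixed, so test whether it applies to yours.

Order the RNA ending 0–1 nt after the site, with a 3′ hydroxyl, and measure surviving full-length RNA relative to a protein-only lane. Real protection may be partial, but should rise with protein dose and be absent with BSA or a nonbinding RNA. Save tailed RNA for boundary mapping with an enzyme such as Dis3. If the trimmed RNA also vanishes, run a gel shift on it before rejecting the site.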